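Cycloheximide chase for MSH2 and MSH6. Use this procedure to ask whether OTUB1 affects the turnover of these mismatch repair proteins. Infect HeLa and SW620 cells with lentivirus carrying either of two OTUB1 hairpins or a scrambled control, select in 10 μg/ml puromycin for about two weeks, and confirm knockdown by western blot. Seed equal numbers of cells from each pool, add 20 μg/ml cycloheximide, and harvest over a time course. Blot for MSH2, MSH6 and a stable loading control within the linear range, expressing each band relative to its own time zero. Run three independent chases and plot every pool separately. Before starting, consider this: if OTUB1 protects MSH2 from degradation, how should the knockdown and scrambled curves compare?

Let's draw what the chase measures. With synthesis stopped, each band shows the survival of existing protein, and dividing by time zero starts every curve at 100%. A lower starting amount of MSH2 in the knockdown therefore drops out, leaving us to compare slopes.

Now we ask what else our reagents do. A hairpin can silence unintended genes, and the scrambled control wouldn't share those targets. To fool us, though, two different sequences would each have to accelerate MSH2 loss through unrelated targets, and do so in both cell lines. That is unlikely, and plotting pools separately will expose a hairpin that disagrees. A rescue with hairpin-resistant OTUB1 would be useful if one does.

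Puromycin produces truncated proteins that burden the proteasome, but our surviving cells inactivate it, and the scrambled pool has had the same selection. Cycloheximide itself gradually depletes free ubiquitin and short-lived proteins and eventually makes cells sick. It could flatten the late points, particularly if MSH2 is long-lived, but every pool gets the same exposure, and there is no particular reason for it to reverse their order. We should fit the interval over which cells remain attached and the loading control holds steady.

So if OTUB1 protects MSH2, we expect both knockdown curves to fall faster than the scrambled curve in HeLa and SW620, giving a steeper slope on a semilog plot and a shorter half-life. The scrambled curve may stay fairly flat, in which case we report its half-life as longer than the chase. MSH6 will probably also decay faster, because its stability depends on pairing with MSH2, so that result alone wouldn't show that OTUB1 acts on MSH6 directly. The procedure can be run as written.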